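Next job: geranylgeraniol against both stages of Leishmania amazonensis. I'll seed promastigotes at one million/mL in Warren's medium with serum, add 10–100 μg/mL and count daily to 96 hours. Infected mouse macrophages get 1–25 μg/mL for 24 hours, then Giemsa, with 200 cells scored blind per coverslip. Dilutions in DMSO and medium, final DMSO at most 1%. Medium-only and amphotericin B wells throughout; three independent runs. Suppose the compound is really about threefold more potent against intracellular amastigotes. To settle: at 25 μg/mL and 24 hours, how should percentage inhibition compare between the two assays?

Your medium-only wells leave any DMSO effect folded into the compound's, so it is worth sizing that first. Around 1% can modestly slow promastigotes or stress macrophages, particularly over several days. But if one stock gives 1% at 100 μg/mL, your comparison at 25 μg/mL carries only 0.25%, for one day. Even at 1%, the solvent would have to inhibit promastigotes substantially and selectively to erase a threefold potency difference, which is unlikely. A matched vehicle well would cheaply confirm that.

Host toxicity also deserves a look, since 25 μg/mL is about 86 μM of a lipophilic alcohol. If heavily infected macrophages detached, scoring 200 survivors would exaggerate clearance. It would take appreciable cell loss to matter, which should show as a thinner or damaged monolayer, so note cell density and morphology as you score. Given the real potency advantage you are supposing, this would mainly affect the size of the gap.

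I would expect higher percentage inhibition in the intracellular amastigote assay at 25 μg/mL and 24 hours, though generally not three times higher. As a rough illustration with a Hill slope of one, 24-hour IC50 values of 30 μg/mL for promastigotes and 10 μg/mL for amastigotes would give about 45% and 71% inhibition. If both values lie well below 25 μg/mL, both assays will approach their ceiling and the gap will narrow. Compare the 24-hour promastigote counts with amastigotes per 100 macrophages, each relative to its own control, and use the full curves to estimate the potency ratio.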